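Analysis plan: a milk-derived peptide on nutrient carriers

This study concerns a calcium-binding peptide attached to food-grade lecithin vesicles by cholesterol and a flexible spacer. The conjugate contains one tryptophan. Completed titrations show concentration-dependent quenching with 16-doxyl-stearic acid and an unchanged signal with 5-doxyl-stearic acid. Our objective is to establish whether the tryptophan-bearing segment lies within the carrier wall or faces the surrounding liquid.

We will derive no depth from these titrations, because 16-doxyl alone can quench a surface tryptophan, probably by snorkeling upward. That mechanism is unproven, so probe incorporation will be checked. Location will rest on acrylamide quenching slopes and emission spectra, each measured with and without vesicles alongside untagged peptide. Binding will be confirmed separately with di-8-ANEPPS, since unbound peptide also appears exposed. Bound peptide that retains most of its acrylamide sensitivity and emits near 350 nm will be assigned a surface tryptophan. Burial will require both strong protection and a blue shift.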